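**Advice for users submitting parasite amplicons**

Deep coverage is easily mistaken for proof that a genome is complete. In bacteria with extreme GC content, assemblies built first from short reads can still omit entire gene clusters, possibly because libraries underrepresent them or repeats collapse.

Full length is no proof either. A bacterial draft of nearly the right size can lack many transfer RNA genes, since they sit in repeats that short reads cannot span. Both outputs pass ordinary quality checks while consistently leaving out certain sequences.

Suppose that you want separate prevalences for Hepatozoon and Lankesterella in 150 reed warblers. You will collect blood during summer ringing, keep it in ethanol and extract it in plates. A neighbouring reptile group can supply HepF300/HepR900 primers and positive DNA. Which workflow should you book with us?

If you book one PCR and one read per bird, both prevalences depend on that reaction representing a mixture fairly. Our trace quality score, like coverage or assembly length, describes only what was recovered. In reptiles, these primers favour eimeriorinids such as Lankesterella over their intended target, Hepatozoon, which can disappear from a clean trace. Bird lineages may behave differently, but suspect an undercount of Hepatozoon and co-infections.

Longer reads won't help here, because the loss occurs during amplification. Submit known mixtures of the avian parasites at several ratios, which should show whether masking occurs. Until then, enter each Lankesterella read as Hepatozoon unresolved. Book a hemogregarine-specific PCR or melt-curve qPCR for those birds, validated on avian positives. If P birds are positive and U remain unresolved, report detected prevalence between P/150 and (P+U)/150.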